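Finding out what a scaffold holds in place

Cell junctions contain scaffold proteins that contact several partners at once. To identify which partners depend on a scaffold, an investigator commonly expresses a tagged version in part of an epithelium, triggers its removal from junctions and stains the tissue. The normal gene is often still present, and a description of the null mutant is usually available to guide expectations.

Genetic expectations can underestimate what follows. Suddenly sequestering the tagged pool may disrupt complexes despite the normal protein, releasing partners that remain junctional in a null. Adaptation in mutants and co-extraction of untagged molecules are plausible but unproven explanations.

Timing and position largely decide what is seen. Remove the scaffold quickly, fix at once, and continue at hourly intervals, because a partner can regain the membrane within an hour. Assess its polarity separately from its return. Since disruption can pass into untargeted tissue, sample cytoplasmic intensity with a constant-size circle in each successive cell on either side of the patch. Average by specimen, and normalize to cells where the signal has reached baseline.

Perform the removal both with and without untagged protein. Photobleaching can expose weakened partners that still look correctly placed: stable amount = prebleach intensity × (1 − normalized recovery plateau). Verify the findings with an independent tool, and exclude degradation and general junction damage.

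Dominance is established for only one scaffold in one tissue, so vary gene dosage in any new system.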